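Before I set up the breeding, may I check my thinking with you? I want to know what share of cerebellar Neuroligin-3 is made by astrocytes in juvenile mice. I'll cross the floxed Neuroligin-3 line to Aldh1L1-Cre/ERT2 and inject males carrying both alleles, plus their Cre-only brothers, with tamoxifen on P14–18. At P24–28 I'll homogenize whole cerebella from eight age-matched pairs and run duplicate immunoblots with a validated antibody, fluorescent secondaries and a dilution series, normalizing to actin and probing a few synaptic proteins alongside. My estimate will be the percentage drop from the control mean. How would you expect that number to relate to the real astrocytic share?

An astrocyte in one of these pups meets active tamoxifen metabolites within hours of the first injection. Cre enters its nucleus repeatedly over five days and has only one X-linked Neuroligin-3 copy to remove, so most astrocytes, including Bergmann glia, should recombine. A neighbouring neuron receives the same drug but makes essentially no Cre. Neuronal recombination would have to be fairly widespread to inflate the result materially, which is unlikely with this driver at this age.

A Neuroligin-3 molecule already in the astrocyte's membrane is untouched by the deletion and stays until it is shed or degraded. It has roughly ten days between the middle of dosing and harvest. With a plausible half-life of two to four days, roughly 3–20% would remain, further diluted by cerebellar growth. A half-life of a week would leave over a third, so harvesting at P28 gives useful margin.

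Every cell in that pup also carries loxP sites that its Cre-only brother lacks. Any resulting fall in baseline expression would be counted as astrocytic. Conditional alleles are designed to be silent and usually are, and tamoxifen-treated flox-only males can confirm this cheaply.

The percentage drop should therefore approximate the real astrocytic share while falling modestly short of it. As a rough illustration, 90% recombination and 90% clearance would turn a true share of 40% into a drop of about 32%. The breeding can go ahead, with the result reported as a slightly conservative estimate of the astrocytic share of cerebellar Neuroligin-3 protein.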